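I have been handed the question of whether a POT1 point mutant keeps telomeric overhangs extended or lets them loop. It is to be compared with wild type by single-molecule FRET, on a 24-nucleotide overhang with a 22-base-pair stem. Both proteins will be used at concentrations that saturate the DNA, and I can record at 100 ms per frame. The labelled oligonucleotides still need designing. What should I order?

Weaker binding by the mutant is the obvious worry, but working at saturation takes care of occupancy.

What bothers me is that looping has many possible destinations, while a dye pair reports on only one. With a signal that drops off sharply over distance, going somewhere else can look just like going nowhere.

My instinct would be to label the tip and the junction. But wild-type POT1 lets the tip approach the stem further in, so that pair would already understate its motion. If the mutation shifted the approach further from my acceptor, I might announce that it abolishes looping when it only redirects it.

I cannot equate low junction FRET with extension for either protein. I will order one tip-donor strand and three partners, with the acceptor at the junction, about four base pairs in, and about eight in. Each construct gets a bare-DNA measurement and a bound baseline with each protein, all in one buffer. I will go through hundreds of traces per combination, noting the fraction with excursions and how high they reach. Only after comparing all three positions will I describe either complex as extended.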